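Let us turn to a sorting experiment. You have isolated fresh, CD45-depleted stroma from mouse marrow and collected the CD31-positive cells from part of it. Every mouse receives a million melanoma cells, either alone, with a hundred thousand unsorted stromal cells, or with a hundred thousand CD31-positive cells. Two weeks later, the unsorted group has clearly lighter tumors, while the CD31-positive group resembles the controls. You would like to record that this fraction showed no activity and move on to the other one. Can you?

Yes, you can, and I want you to see why.

There is a circumstance in which I would stop you. With fresh marrow stroma, a generous dose can conceal suppression. An effect that is plain at one stromal cell for ten tumor cells may barely show at one for one and vanish at two for one. Had you tested only a million or two million cells, I would send you back to try a hundred thousand.

But look at what went into these mice. You used one for ten, and the unsorted cells worked at that very dose, in the same experiment. Your assay was in a range where it could reveal suppression. So take the result at face value and carry on.

Begin with the routine checks of viability and purity after sorting. Then estimate each group's difference from the tumor-only controls, with a confidence interval, and compare the two stromal groups directly. Write down that CD31-positive cells gave no detectable suppression at the dose tested.

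Next, sort the CD31-negative cells, and divide them by CD105 if your yield allows. Those lacking both markers are the likeliest to be strongly active. Keep a million tumor cells and a hundred thousand test cells per injection, with about twelve mice in each group. Include tumor cells alone, unsorted stroma as your positive control, and an equal number of CD45-positive cells to check specificity. Weigh the tumors at about two weeks.

Bear in mind that laboratories disagree about what marrow stroma does to tumors, and neither the dose pattern nor the ranking of fractions need hold everywhere. Check your own ranking with a second, independent isolation before you build a project on it.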